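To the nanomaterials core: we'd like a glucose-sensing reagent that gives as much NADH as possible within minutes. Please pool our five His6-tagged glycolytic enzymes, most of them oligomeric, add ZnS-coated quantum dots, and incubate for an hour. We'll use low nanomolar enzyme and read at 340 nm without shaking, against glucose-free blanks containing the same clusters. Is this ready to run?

Absorbance by the dots is the obvious concern, but your matched blanks subtract it. We would look harder at pooling the proteins before they meet a surface that grips them on contact. An assembly that can't readily reshuffle probably retains an arrangement set by what bound when. In your sensor, enzymes that should pass intermediates to each other may end up apart. That would weaken the early signal and make your detection limit look worse than it need be.

Clusters built in pathway order can be faster than pooled ones, and those built in reverse can be slower. Not every lab finds a gain, so we suggest checking on a small batch.

We would put dots in buffer and introduce your enzymes from first to last, with gentle mixing and 10 minutes after each. A second version would receive a fresh fifth of the dots before every enzyme, again with 10 minutes between additions, which can improve flux still more. Pooled and dot-free controls would have identical enzyme concentrations and the same final hour. Please read all four in triplicate, and order the one with the strongest early signal.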